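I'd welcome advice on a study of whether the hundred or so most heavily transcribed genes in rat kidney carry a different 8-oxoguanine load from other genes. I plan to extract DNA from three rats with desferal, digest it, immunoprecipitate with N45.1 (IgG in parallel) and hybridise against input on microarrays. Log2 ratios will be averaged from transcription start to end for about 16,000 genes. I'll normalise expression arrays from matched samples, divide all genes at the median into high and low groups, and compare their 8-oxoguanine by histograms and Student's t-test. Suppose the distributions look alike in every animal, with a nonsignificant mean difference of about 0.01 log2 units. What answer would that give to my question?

The question concerns about 100 genes, whereas the comparison sets 8,000 against 8,000. The genes of interest make up only one eightieth of the high group, and the remainder includes thousands whose expression differs little from that of genes just below the median.

That dilution is large enough to decide the matter. If the top hundred differed by 0.8 log2 units, about 1.7-fold, and the other genes did not differ at all, the high group's mean would move by 0.8 divided by 80, or 0.01. This is exactly the supposed result. A hundred shifted genes would also be easy to miss in a histogram of 8,000, and the same dilution would occur in every rat. The observation therefore fits either no effect or a substantial one confined to the most active genes.

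A second concern is what the input really cancels. It corrects for DNA abundance and much of the variation in probe response, but capture also depends on how many guanines a fragment contains. Highly expressed genes tend to be compact and GC-rich, so their base composition and digestion fragment lengths may differ from the rest. The IgG control would not reveal this, because it arises from specific capture. Differences of tens of percent in guanines per fragment are plausible and could mimic or mask a modest effect.

The result would show only that the upper and lower halves of the expression range have nearly the same average signal, leaving the actual question unanswered. The same data can address it. The top hundred should be defined from the expression arrays alone, then compared with the remaining genes and with a set matched for gene length, GC content and predicted fragment length. The difference and its uncertainty should be reported for each rat. Only a narrow interval around zero in that comparison would support a similar 8-oxoguanine load.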